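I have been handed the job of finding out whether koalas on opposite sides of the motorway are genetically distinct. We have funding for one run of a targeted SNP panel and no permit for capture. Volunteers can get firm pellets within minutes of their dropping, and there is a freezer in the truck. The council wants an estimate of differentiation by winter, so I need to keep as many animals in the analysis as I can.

These genotypes come from gut cells left on each pellet's surface. If I freeze pellets and shave them later, I could lose roughly two thirds of the calls, leaving few animals to compare. So I'll have volunteers immediately shake each pellet, unbroken, in 800 µL of CD1 lysis buffer, then remove it. They must really shake, since soaking achieves little. We'll freeze the wash promptly at −20°C, and I'll extract only that liquid with PowerFecal Pro within a month. The evidence is narrow, so I'll check missing calls and agreement between duplicate pellets.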